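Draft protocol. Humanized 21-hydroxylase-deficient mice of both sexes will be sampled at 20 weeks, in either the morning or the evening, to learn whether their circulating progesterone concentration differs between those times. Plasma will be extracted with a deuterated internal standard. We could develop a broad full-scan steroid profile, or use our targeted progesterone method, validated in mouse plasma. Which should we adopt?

Comments. A narrow method is risky when its target is a guessed breakdown product, because species process the same precursor differently. Urine from these mice is an example. Human analogy misses the marker for both sexes, tetrahydroprogesterone with three additional hydroxyls, while tetrahydrocorticosterone distinguishes only females.

Your animals will presumably make that metabolite too. However, you are asking how much progesterone is in the blood, and will measure it directly. Whatever it later becomes cannot change that answer, so choose the targeted method.

1. Randomize mice to sampling times within each sex.
2. Collect and extract plasma identically at both times.
3. Measure progesterone with the usual calibrators and controls.
4. Compare morning and evening concentrations within each sex.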